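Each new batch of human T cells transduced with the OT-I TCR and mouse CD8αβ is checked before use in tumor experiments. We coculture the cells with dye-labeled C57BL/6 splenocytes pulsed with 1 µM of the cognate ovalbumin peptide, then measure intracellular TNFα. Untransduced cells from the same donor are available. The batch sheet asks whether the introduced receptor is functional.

Use the standard TNFα stain. CD107a becomes necessary when a receptor must be cleared of recognizing normal cells, whose sparse self-antigen may trigger degranulation with little cytokine. These splenocytes carry a saturating dose of a strong agonist, so that concern does not apply.

1. Wash the pulsed splenocytes to remove free peptide, and mix them with the new batch.
2. Include unpulsed targets and untransduced T cells in separate control wells, to show that the response needs both peptide and receptor.
3. Add brefeldin A after one hour, so that TNFα accumulates inside responding cells.
4. Stain at five hours for viability, human CD8, mouse CD8, mouse TCRβ and human TNFα. Exclude dye-positive events, because the spleen contributes its own T cells.
5. Compare the TNFα-positive fraction of live transduced cells with the controls, and accept a batch showing a clear peptide-dependent response. If it fails, examine viability, expression and peptide loading, since this stimulus should be ample.

Record the batch as functional. No degranulation stain is needed for that conclusion.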